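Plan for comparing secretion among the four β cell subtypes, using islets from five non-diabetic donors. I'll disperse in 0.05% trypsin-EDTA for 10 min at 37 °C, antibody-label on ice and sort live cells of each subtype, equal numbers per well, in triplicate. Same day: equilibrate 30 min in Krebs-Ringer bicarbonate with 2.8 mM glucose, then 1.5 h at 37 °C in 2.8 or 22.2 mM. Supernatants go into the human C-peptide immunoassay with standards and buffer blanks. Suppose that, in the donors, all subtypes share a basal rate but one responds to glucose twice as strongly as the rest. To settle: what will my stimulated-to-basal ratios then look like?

The ratios depend on whether your cells can still respond as they did in the donor. Within an islet, β cells are electrically coupled, which keeps the more excitable ones quiet at low glucose and recruits the others at high glucose. Cell contact and glucagon from neighbouring α cells also support secretion, the latter by maintaining cAMP. Your cells will have lost all of this, and will be assayed within hours of trypsin, chilling and sorting. Freshly isolated single β cells typically have a much weaker glucose response, often with raised basal release, and 30 minutes in buffer won't restore it.

Leakage adds to the problem. The immunoassay cannot distinguish secreted C-peptide from that released by cells dying after the sort. Basal secretion is roughly a percent of content per hour or less, so lysis of only a few percent of the cells could match or exceed it in both glucose conditions.

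These effects won't simply cancel between subtypes. As a rough illustration, true ratios of 3 and 6 become 1.4 and 2 if only a fifth of the glucose-induced increment survives. If background release then doubles the basal signal, they become 1.2 and 1.5, which would be hard to separate with five donors.

I therefore expect low, noisy ratios bunched near 1 to 1.5 for all four subtypes, with the twofold difference much reduced or invisible. That would not show that the subtypes are equivalent. Instead, reaggregate equal numbers of each sorted subtype in low-attachment wells and let them recover at least overnight, then wash, equilibrate and assay. Include intact islets and unsorted reaggregates from each donor to confirm that responsiveness has returned, and measure C-peptide content as well as release. If the pure aggregates remain sluggish, add a parallel condition with the same glucagon or GLP-1 supplement for every subtype.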